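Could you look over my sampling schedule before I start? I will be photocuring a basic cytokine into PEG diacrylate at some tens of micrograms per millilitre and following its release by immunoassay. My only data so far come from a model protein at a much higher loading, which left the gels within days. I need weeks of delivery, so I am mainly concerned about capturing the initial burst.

Release curves from dilute cytokines photocured into PEGDA can stay near zero even when concentrated proteins emerge completely. Radicals probably spoil a limited mass of protein, which here could be nearly everything. Change the loading before refining the schedule. Cure blanks with 5% anionic sulfopropyl acrylate, wash them for five days, then sterilise and rinse. Bathe each in five cast volumes of 2 µg/mL cytokine for a day at 37 °C. Charge attraction prolongs IL-4 release for weeks in vitro, but other cytokines need their own pilot at the real dose.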